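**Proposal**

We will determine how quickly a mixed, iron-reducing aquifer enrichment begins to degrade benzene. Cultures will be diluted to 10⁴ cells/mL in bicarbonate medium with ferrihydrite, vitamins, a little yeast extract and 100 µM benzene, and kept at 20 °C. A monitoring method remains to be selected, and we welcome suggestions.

**Review**

Several reactions here could feed one readout, which would then overstate the reaction of interest. Inactive yeast complex I appears active for this reason when a contaminating enzyme consumes the same substrate.

The obvious readout, ferrous iron, could come from cells oxidising yeast extract, making the lag look too short.

Diluted nitrate-reducing enrichments can grow and accumulate about 0.5 mM nitrite before using benzene, probably on additives such as vitamins, with slower accumulation during degradation. Whether iron reducers do likewise needs checking. Please measure benzene by gas chromatography in replicate bottles against uninoculated controls, and include inoculated bottles without benzene. Similar early ferrous iron in those would implicate other donors. Define onset by benzene loss, without converting iron stoichiometrically.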